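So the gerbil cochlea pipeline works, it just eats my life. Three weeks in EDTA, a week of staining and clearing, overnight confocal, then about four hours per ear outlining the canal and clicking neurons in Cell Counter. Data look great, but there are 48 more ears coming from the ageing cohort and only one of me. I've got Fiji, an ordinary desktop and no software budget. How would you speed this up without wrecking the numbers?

I'd automate the four hours of analysis, using your finished ears as the benchmark. Outline the canal every fifth to tenth slice, then fill the gaps with Interpolate ROIs in Fiji's ROI Manager.

For counting, try TrackMate's LoG detector, which comes with Fiji and finds cells in 3D without a GPU. Mask outside the canal, enter your measured soma diameter and tune the quality threshold on two or three ears. For single slices, try UC Santa Barbara's free ITCN plug-in, tuning from threshold 0.1. The ImageJ website's version may lack that setting and overcount. Validate either detector on several other ears, including old ones, aiming for agreement within 5 to 10% with no age bias, since lipofuscin can fool detectors. Then batch overnight and inspect every overlay.

If crowding defeats it, use optical fractionator sampling, clicking about 200 neurons per ear. Meanwhile, keep the chemistry unchanged and stagger batches of six to eight so the waits overlap.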